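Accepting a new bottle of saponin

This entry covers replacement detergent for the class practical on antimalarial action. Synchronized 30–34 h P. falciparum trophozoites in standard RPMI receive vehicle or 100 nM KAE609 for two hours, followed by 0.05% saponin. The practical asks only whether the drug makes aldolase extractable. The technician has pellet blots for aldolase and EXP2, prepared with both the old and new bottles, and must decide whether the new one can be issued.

Judge the bottle from the existing 100 nM blots. A 1 µM treatment is needed when a different protein's retention will be taken as evidence of an organellar location, because that protein may linger in the cytosol after aldolase has escaped. Here aldolase is itself the subject and stands in for nothing else.

1. Inspect the vehicle lanes for strong aldolase bands. A detergent that opens untreated parasites cannot demonstrate a drug effect.
2. Confirm that EXP2 is comparable across lanes, since a lost pellet would mimic release.
3. For each bottle, divide the treated aldolase/EXP2 ratio by the vehicle ratio. This corrects for recovery, and a value near zero indicates full release.
4. If aldolase stays with both bottles, review the smears, because rings do not become sensitive in the same way. If it stays only with the new bottle, try another lot, because lots vary.
5. Issue the bottle if release occurs with the drug alone and the vehicle control holds. That is everything the practical requires, so its usual dose can stand.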